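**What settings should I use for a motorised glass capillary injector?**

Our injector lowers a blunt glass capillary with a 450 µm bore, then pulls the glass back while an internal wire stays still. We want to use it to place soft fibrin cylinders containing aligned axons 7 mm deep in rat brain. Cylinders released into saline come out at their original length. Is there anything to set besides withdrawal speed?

**Best answer:** Close the tip for the descent. Unlike saline, brain can plug the capillary and ram your cylinder against the wire before withdrawal starts. Heat-seal snug polymer tubing, trim the seal to 0.5 mm and slit it lengthwise three times. Slide this sterile sleeve over the loaded capillary. At depth, fix the glass, pull the sleeve up until it splits, then retract both over the stationary wire. Evidence is only qualitative, so check in gel that the seal opens without chipping the glass, and examine some grafts immediately after implantation.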